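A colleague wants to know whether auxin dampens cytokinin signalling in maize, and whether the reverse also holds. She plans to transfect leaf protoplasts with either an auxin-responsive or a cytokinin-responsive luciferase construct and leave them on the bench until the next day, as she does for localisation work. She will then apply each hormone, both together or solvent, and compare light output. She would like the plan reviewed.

The overnight wait could leave little induction for either hormone to modify. In Arabidopsis suspension-culture protoplasts it raises ARR5 reporter background and sharply cuts the cytokinin response, perhaps because luciferase accumulates. Maize may differ, so she should split one batch and compare mock and hormone wells started at six to eight hours with others started next morning. For the cytokinin reporter, she should try both times with and without ARR2 plasmid, which can enlarge the response but also hide inhibition. She should then measure crosstalk at the time giving each reporter its greatest treated-minus-mock signal relative to replicate scatter.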